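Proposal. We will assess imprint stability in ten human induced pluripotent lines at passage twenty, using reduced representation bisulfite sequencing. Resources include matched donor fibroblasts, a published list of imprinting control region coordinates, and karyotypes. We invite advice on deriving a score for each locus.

Review. Be careful about letting that list determine which data are admissible. Criteria suited to textbook examples fail selectively on awkward ones. Electrophysiologists who demand large currents, for example, risk discarding sound recordings from tiny cells.

Your awkward cases would be imprinted CpGs in sequenced patches just outside the listed intervals. Omitting them could make unstable lines look sound. In mouse cells, split or shortened annotations can exclude almost all of a locus's signal. Whether your human list does so needs checking.

Before scoring, plot every covered CpG through the gaps and 1–2 kb to either side. Join or lengthen intervals only where neighbouring sites are about half methylated in fibroblasts and reproducibly shifted towards zero or full methylation, in step with the rest of the region, in affected lines. Apply the final boundaries to all samples, report both versions, and confirm important changes with allele-specific data.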